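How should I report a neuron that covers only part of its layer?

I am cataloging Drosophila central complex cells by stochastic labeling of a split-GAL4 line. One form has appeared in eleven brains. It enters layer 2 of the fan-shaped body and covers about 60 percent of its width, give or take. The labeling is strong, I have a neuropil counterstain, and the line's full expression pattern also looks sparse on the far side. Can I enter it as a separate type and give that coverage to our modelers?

Images like these arise when a driver is active in a living neuron and a reporter reveals whatever shape that neuron has grown. If the driver interferes with growth, you can get a bright, complete picture of an abnormally short cell. All eleven brains share that risk, as does the full expression pattern. Strong labeling only argues against overlooked branches.

Here is how to settle it.

1. For every cell, divide arbor width by layer width and mark the edges against your counterstain. Be suspicious of endpoints that wander without regard to anatomical boundaries. Consistent endpoints still do not prove normality.
2. Examine known types labeled by your line, including those in brains you rejected for having multiple cells. Compare them with the same types in other lines. If several are shortened only in yours, the line is implicated.
3. Most importantly, find your target independently. Use another driver, ideally sharing neither hemidriver, with the same reporter and protocol. An electron microscopy reconstruction from another genotype also works. Match the soma, tract and other arbors, leaving the disputed width out of the identification.
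4. If that source reproduces the partial coverage, accept it. If it shows a full arbor, use the full extent. If you cannot confirm either, describe the coverage as line-specific and possibly an underestimate, and have your modelers run both 60 percent and full coverage. Truncation would understate connectivity and could make a tangential cell look columnar.
5. Report the number of lines beside the number of cells, and call a form seen in only one line putative. A short arbor alone should not define a type. Elaborate projections to different targets are better evidence, while rarity may just reflect stochastic labeling.

Your cell may be normal, since columnar neurons ordinarily cover part of a layer. The evidence for truncation is slim and qualitative, toxicity is an untested explanation, and no typical loss is known that you could use as a correction.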